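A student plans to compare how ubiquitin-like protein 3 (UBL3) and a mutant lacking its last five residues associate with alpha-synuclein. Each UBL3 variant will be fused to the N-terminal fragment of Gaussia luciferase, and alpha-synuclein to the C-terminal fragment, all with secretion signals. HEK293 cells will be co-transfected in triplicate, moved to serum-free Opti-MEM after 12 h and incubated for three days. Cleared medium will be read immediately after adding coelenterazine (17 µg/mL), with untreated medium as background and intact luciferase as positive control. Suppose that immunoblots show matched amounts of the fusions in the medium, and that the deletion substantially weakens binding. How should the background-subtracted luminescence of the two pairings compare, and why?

I start from what makes the light. Gaussia luciferase regains activity when its two fragments are held together, so with matched amounts of the fusions, the signal should follow the fraction that has formed complexes.

Could one fragment fusion oxidise coelenterazine by itself and imitate binding? Untreated medium would not correct for that. However, each fragment lacks much of the folded enzyme and is essentially inactive alone. To hide a substantial binding difference, that residual activity would have to rival the complemented signal, which I think very unlikely. Both pairings also contain the same fragments in the same amounts, so it would add a similar small floor to each. Spontaneous coelenterazine oxidation is low in serum-free medium and is covered by the blank.

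I also wonder whether three days of accumulation could drive both pairs to saturation. That would require concentrations well above even the mutant's dissociation constant, which is unlikely for dilute secreted proteins with substantially weakened binding.

So I expect full-length UBL3 with alpha-synuclein to give clearly higher background-subtracted luminescence than the deletion mutant, because more complexes reconstitute more luciferase. The mutant may remain above background through residual binding, and both should fall well below intact luciferase.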